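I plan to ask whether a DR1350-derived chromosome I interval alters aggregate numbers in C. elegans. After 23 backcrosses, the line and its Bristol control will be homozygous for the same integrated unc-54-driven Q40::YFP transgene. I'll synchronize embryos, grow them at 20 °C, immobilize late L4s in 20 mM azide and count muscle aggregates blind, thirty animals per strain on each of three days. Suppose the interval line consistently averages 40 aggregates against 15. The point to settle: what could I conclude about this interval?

Let's put the numbers up first. With 95 body-wall muscle cells, 15 and 40 aggregates amount to roughly 0.16 and 0.4 per cell, so we are not running out of cells or resolvable spots. Azide acts for minutes on both strains, whereas aggregates build up over many hours, so immobilization is unlikely to create 25 extra. Matching at late L4 also limits developmental differences to a few hours, probably too little for a 2.7-fold gap.

Next we ask whether the interval is responsible. After 23 backcrosses, the chance of retaining a given unlinked, unselected wild allele is roughly one in ten million. Linked DNA persists, perhaps around 4 centimorgans on each side of the selected markers, so our conclusion applies to the whole introgressed segment.

Could that segment just drive the unc-54 promoter harder? If counts scaled linearly with protein, we would need 2.7 times as much. Nucleation can be steeper, and an illustrative square or fourth-power dependence would need only about 1.6 or 1.3 times as much, so we can't exclude a contribution from the counts alone. However, both strains carry the same integrated array with the same promoter, so the interval would have to act in trans on a strong myosin promoter or on array silencing. Nothing here points to that over the many ways of altering folding, clearance or deposition. Even then, the interval would still be changing aggregate number. Comparing transgene mRNA and total Q40::YFP, including the insoluble fraction, would address that mechanistic question.

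We can conclude that the DR1350-derived segment carries one or more variants that increase visible Q40::YFP aggregates in muscle about 2.7-fold, at late L4 and 20 °C in the Bristol background. That answers the question as posed. The counts do not yet identify the gene or mechanism, or show that the extra aggregates are more toxic.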